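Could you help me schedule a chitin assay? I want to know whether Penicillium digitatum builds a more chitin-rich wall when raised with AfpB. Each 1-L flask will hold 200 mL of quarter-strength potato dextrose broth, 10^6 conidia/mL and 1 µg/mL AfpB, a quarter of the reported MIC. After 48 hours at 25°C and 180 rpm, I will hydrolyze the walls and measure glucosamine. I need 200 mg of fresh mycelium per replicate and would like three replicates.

A chitin value from those flasks could describe little more than leftover inoculum. In one strain at least, AfpB present from the start prevents measurable growth under your conditions at just 0.25 µg/mL, a quarter of your intended dose. The microplate MIC badly understates its potency in these cultures.

Use 0.03 µg/mL instead, or 6 µg per flask. Biomass will still be about 95% below the control, leaving roughly 50 mg fresh weight per flask. You therefore need to pool four flasks per replicate, making twelve treated flasks before spares.

Confirm that yield with your own strain by growing one treated and one untreated flask for 48 hours and weighing both harvests. If only the treated one falls short, try successive twofold dilutions in replicate.

Express glucosamine per milligram of dry wall, and report biomass beside it, since a change in chitin could reflect stunting as well as direct AfpB action. Briefly treating established mycelium would not tell you about walls built during exposure. Schedule the pilot first, and provisionally reserve shaker space for twelve treated flasks plus controls.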